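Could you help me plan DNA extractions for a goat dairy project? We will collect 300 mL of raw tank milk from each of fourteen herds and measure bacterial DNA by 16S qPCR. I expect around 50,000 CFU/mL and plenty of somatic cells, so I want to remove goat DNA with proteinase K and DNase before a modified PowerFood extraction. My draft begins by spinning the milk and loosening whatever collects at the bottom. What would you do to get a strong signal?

I would put EDTA into the milk before it goes near the centrifuge. Casein sediments with the bacteria, and EDTA disperses its micelles by binding their calcium. In host-depleted raw cow's milk, a generous dose up front lowers 16S Ct by nearly two cycles compared with a short, small dose on the pellet. The gain is unconfirmed in goat's milk, so take this as your starting recipe.

1. Combine 45 mL milk, 3.0 mL of 0.5 M EDTA (pH 8.0) and 2.0 mL TE buffer, and mix.
2. Centrifuge for 20 minutes at 13,000 × g and 4 °C. Take off the fat and resuspend the pellet in about 1 mL of supernatant.
3. Centrifuge for 1 minute at 16,000 × g and draw off all but 100 µL.
4. Add 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). Shake at 350 rpm for 30 minutes at 55 °C.
5. Centrifuge for 5 minutes at 5,000 × g and discard the liquid, which carries released goat DNA. Take up the pellet in 80 µL water, 10 µL 10X DNase buffer with MgCl2 and 10 µL DNase I (1 U/µL).
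6. Shake at 350 rpm for 20 minutes at 37 °C, then inactivate at 85 °C for 10 minutes.
7. Run your extraction, with lysozyme, mutanolysin and proteinase K ahead of bead-beating.

Host depletion reduces total DNA by design, so judge the preparation by Ct. Before the main collection, divide one milk into six 45 mL portions. Process three as above, and spin the other three first, giving their pellets a brief treatment with a tenth as much EDTA. The working expectation is a lower Ct with early addition. Adopt whichever version gives the lower Ct and use it for all fourteen herds.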